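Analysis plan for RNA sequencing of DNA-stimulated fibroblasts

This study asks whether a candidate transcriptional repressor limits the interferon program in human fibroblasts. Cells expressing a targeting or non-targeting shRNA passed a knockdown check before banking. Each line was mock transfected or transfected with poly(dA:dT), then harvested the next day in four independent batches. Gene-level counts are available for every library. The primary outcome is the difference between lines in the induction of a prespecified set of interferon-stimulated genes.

The repressor's own counts in the stimulated libraries will be examined before the primary outcome is interpreted. Stimulation can return a silenced transcript toward normal within a day without altering it in control cells. Neither the banking check nor steady expression in controls therefore guarantees depletion at harvest, and an outcome-only analysis could wrongly dismiss the candidate.

**Model.** All four groups will enter a negative binomial model with library normalization and terms for batch, shRNA, stimulus and the shRNA-by-stimulus interaction.

**Depletion at harvest.** Within each treatment, we will estimate the target's log2 fold change, L, for knockdown versus control. The fraction remaining, R = 2^L, will be reported with its confidence interval. If counts are sparse, we will use qPCR on the same RNA, with R = 2^−(ΔCq_knockdown − ΔCq_control), where ΔCq is target minus reference.

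**Tests and display.** The interaction will be tested for the target and the response genes. All groups will be plotted against mock-treated controls to distinguish a rise in knockdown cells from a fall in controls.

**Decision rule.** If R approaches 1 under stimulation, a null outcome will be classified as inconclusive regardless of its precision. A time and dose series measuring target mRNA and protein will then seek lasting depletion with a detectable, submaximal response. If protein is depleted throughout, we will instead consider saturation, bypass, redundancy or no true effect.

**Confirmation.** A CRISPR knockout will provide a test independent of RNA interference. Overexpression will test the prediction that extra repressor blunts induction. Attribution to STING will require cGAMP stimulation or STING knockout, because poly(dA:dT) can also engage RIG-I.

**Limits.** This precaution rests on sparse transcript-level evidence, and consequences for protein and phenotype are unproven. Any recovery will be reported without attributing it to interferon feedback, since this design cannot exclude weakened silencing or transfection effects.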